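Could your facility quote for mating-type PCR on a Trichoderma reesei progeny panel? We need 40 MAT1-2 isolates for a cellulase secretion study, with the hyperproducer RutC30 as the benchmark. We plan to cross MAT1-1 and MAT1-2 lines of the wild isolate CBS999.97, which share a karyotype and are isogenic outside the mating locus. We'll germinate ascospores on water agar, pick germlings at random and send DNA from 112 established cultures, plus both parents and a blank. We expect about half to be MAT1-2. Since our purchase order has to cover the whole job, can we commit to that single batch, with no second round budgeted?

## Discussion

The commitment depends on whether established cultures will segregate close to one to one. Mating type in Trichoderma reesei is set by a single locus, so meiosis supplies the two types equally. Any distortion would have to enter through survival, germination or picking.

The most serious candidate is a chromosome rearrangement between the parents, since some CBS999.97 crosses yield inviable or segmentally aneuploid ascospores for that reason. These lines share a karyotype, which removes that concern. A linked allele that slows germination could also bias which germlings get picked, but isogenic parents leave little room for one. An effect of the mating locus itself remains conceivable, although nothing given suggests a large one. Losses before establishment do not reduce the sample, because the 112 are counted afterwards.

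RutC30 differs from these progeny in its ancestry and its history of mutagenesis. It is MAT1-2 and serves as a performance benchmark, but it is not a parent, so those differences cannot affect the yield of the cross. On the assay side, the two parents and the blank check specificity and contamination, and typing for both idiomorphs would reveal the occasional mixed culture.

That leaves sampling. Among 112 independent cultures, the expected number of MAT1-2 isolates is 56, with a standard deviation of about 5.3. The chance of getting fewer than 40 is roughly one in a thousand. Even if ten samples were mixed or failed to amplify, it would be only about one in a hundred. Some randomly picked spores may be genetically identical sisters, but this should matter little when spores are pooled from many asci.

The single batch is very likely to suffice. Go ahead with a quote and purchase order for 115 samples, comprising the 112 cultures, both parents and the blank, with no second round budgeted.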